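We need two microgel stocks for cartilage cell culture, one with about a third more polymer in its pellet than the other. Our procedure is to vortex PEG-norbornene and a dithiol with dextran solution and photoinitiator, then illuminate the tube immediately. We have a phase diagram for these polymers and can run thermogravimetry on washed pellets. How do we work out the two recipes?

Each pellet measurement is the outcome of mixing, curing, swelling and packing. At equilibrium, droplets would contain the tie-line's PEG-rich concentration, Pt. Vortexing, however, appears to partly homogenize the phases, and immediate curing traps a composition nearer the overall PEG concentration, P. Swelling and water between particles then lower the measured fraction, y. Choosing recipes by Pt can therefore produce two practically identical stocks.

1. Take P as the predictor. Over a modest range, approximate the combined effects as y = a + bP. Keep the intercept, because doubling P gives less than double the polymer content.

2. Since the response is shallow, spread the calibration batches at least twofold, say 2.3, 3.7 and 5.2 wt% PEG. Choose dextran to place each well inside the two-phase region, with the dextran-rich phase in excess. They may share a tie-line.

3. Verify that excess by mass balance. With Pb as the PEG concentration in the dextran-rich phase, the dextran-rich to PEG-rich mass ratio is (Pt − P)/(P − Pb). Multiply by the density ratio, about 1.0/1.1, to get the volume ratio VR. Stiffness tends to fall as VR rises, so record it for the cell work.

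4. Cure after the same brief delay every time. Long standing raises polymer content and can eventually leave hardly any pellet.

5. Wash, swell and pack all samples identically. Calculate y as the mass lost at about 350–425 °C divided by the wet mass.

6. Fit a and b. Choose two targets within the measured range in the ratio 4:3, and solve P = (y − a)/b for each.

7. Prepare one of those P values on a second tie-line. A similar pellet supports the model, while a shift that follows Pt suggests conditions closer to equilibrium.

The homogenization is inferred, and support comes from one polymer pair at roughly 2–5% PEG and 22–39% dextran. Recalibrate beyond those conditions.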